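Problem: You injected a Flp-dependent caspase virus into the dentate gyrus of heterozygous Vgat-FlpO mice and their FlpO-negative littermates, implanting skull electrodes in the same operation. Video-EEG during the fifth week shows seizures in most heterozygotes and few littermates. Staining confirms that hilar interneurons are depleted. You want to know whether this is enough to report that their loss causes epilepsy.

Diagnosis: It is not enough, because your groups differ in genotype as well as cell loss. Injected, implanted Vgat-FlpO heterozygotes can seize without ablation, possibly half or more of them, at rates resembling those seen weeks after ablation. Staining cannot separate these explanations. The evidence for this background is limited and its cause is unsettled, so measure it in your colony.

Remedy: Report the present seizures, stating that ablation cannot be separated from the line's susceptibility. Then randomize carrier littermates to ablation or control treatment with identical surgery. Caspase injected at implantation allows no clean baseline, so it requires carriers given a control virus. Preferably, switch to an ablation you can trigger later.

Allow two weeks of recovery, record at least one week of continuous baseline video-EEG, and continue through ablation and at least four weeks beyond. For each week, subtract the control carriers' mean change in seizure frequency from that of the ablated carriers. Expect the clearest effect in week one. If mice seized at baseline, conclude at most that ablation worsened epilepsy.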